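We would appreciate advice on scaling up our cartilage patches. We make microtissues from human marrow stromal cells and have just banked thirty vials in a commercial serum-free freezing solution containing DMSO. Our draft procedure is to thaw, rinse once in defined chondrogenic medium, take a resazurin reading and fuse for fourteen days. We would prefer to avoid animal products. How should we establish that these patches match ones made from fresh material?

Settle the washing before you commit the bank. A single rinse can kill the microtissues' outer cells, which then form persistent, glycosaminoglycan-poor boundaries within the patch. A sudden oncotic pressure drop is the presumed cause, but stepwise washing also helps after serum-free freezing.

1. Thaw at 37 °C and use warm, DMSO-free solutions. The reference procedure washes each 1 mL in 10 mL of 90% serum medium, followed by five minutes in 50% serum, five in 10%, and a serum-free wash.
2. For your animal-free version, try human serum albumin at 2.25, 1.25 and 0.25 mg/mL in those three stages. This supplies far less protein, so it needs validation.
3. Because the evidence is sparse, compare both versions with your single rinse and fresh microtissues, matching donor and age.
4. Examine surfaces by confocal live/dead imaging with an ethanol-killed control. Resazurin cannot locate damage and may fall despite good survival.
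5. Fuse at 2% oxygen, then assess boundaries and Alcian blue-positive area on day fourteen. Even well-washed stromal patches may stay slightly paler.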